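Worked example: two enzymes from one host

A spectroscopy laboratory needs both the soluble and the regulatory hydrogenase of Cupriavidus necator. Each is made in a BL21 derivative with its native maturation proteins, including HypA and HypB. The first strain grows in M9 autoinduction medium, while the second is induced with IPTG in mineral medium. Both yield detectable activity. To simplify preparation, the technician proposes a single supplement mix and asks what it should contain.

Nickel should be left out of the shared mix and optimized separately. A common dose of 1 µM would satisfy the soluble enzyme, with or without a permease, but might undersupply the regulatory enzyme, whose activity can rise up to 100 µM even when a permease is expressed. Conversely, 25–100 µM offers the soluble enzyme nothing and may reduce its activity. Whether enzyme, medium or induction causes this contrast remains unresolved.

For each strain, the technician should test 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 in three replicate cultures, with matched harvests and extraction. Growth and specific activity are plotted against concentration, and each strain is assigned the lowest concentration at which its activity peaks. This local check is necessary because the quoted doses rest on sparse evidence and do not hold in every laboratory.

Nor can the supplement replace genes. For the soluble enzyme, additional nickel restores only some of the activity lost without HypA and HypB, and it fails to deliver the two- to threefold gain provided by HoxN1.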